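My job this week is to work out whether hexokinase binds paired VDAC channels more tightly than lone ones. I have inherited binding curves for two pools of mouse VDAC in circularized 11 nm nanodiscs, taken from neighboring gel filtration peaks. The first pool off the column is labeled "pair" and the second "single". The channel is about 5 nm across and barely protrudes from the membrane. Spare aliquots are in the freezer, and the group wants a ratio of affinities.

That ratio turns upside down if the labels are swapped, and they seem to rest on elution order alone. I need to settle occupancy before fitting anything.

The belt encloses about 9 nm of bilayer, while two channels span 10 nm. A pair would have to pull the disc into an oval. The lipid count is roughly 2(A − nP)/0.6 for n channels, with an enclosed area A of 64 nm² and a footprint P of 20 nm², pore included. That leaves about 145 lipids around one channel and at most 80 around two. Losing some 45 kDa of lipid outweighs gaining 31 kDa of protein, so the compact, later species could well be the pair.

This is only a geometric argument with little precedent. I'll rename the pools "early" and "late", request cryo-EM class averages of each, and run calibrated gels, taking n as twice the channel-to-scaffold molar ratio. Comparing against singles in a smaller belt won't settle it, because pairs can co-elute with those. I'll report the affinity ratio once the channels are counted.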